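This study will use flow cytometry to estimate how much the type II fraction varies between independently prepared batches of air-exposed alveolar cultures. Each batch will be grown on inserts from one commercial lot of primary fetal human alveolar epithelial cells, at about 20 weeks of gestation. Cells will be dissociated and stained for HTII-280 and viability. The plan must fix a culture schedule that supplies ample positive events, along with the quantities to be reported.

All batches will stay submerged until day 14, and confluence will not trigger the airlift. Type II cells accumulate after closure at about day 3 and become more numerous submerged than air-exposed. Lifting at closure would therefore probably reduce the population available to the cytometer. Day 14 is the end of the useful 7–14-day window, because submerged numbers peak around then and subsequently decline.

Inserts coated with growth factor-reduced Matrigel will receive 50,000–60,000 cells/cm². Alveolar epithelial cell medium will contain CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide at every feed. Apical medium will be withdrawn on day 14, after which the population persists, and cells will be harvested on day 21.

The primary outcome will be HTII-280+ events as a percentage of live single cells, with the gate set on a control lacking the primary antibody. Positive cells recovered per cm² will also be reported. Inserts will be averaged within batches before the between-batch standard deviation is calculated. Only batches lifted on the specified day will enter the primary analysis.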